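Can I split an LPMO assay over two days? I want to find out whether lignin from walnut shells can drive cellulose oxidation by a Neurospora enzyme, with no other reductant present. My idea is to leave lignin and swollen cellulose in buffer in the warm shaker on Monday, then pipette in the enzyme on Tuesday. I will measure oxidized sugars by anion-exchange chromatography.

**Best answer:** That schedule could make a useful lignin look like a poor donor. Soluble phenolics seem to carry the electrons, yet a warm day in buffer with cellulose can lower the yield even when nothing is discarded. Weigh the lignin on Monday and leave it dry. On Tuesday, mix lignin, cellulose, buffer and enzyme together.

Evidence is thin and labs disagree, so try both schedules in replicate, with equal time after adding enzyme. Split the work only if the blank-corrected oxidized peak area roughly matches or exceeds that of fresh tubes.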